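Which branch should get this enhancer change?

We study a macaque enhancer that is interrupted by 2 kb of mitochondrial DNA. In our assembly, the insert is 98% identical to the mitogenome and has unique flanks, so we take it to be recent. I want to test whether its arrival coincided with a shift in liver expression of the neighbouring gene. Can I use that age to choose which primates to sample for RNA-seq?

Verify the 98% before choosing species. Assemblies can apparently replace a correctly located insert's bases with mitochondrial ones, so yours might be five times older and your intended controls might carry it.

Use the flanks to extract the locus from independent macaque assemblies and their relatives, then align every copy to one mitogenome. Compare identities as well as presence. Agreement, the usual outcome, supports your figure. If the others sit near 90%, rebuild yours from flank-anchored long reads or amplicons, and base your sampling on the corroborated sequence.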